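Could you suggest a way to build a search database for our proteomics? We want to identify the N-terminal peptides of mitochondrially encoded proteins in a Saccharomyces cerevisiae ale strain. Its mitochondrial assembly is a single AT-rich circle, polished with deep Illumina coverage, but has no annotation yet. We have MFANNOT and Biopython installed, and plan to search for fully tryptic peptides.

Most people would first worry about long-read errors shifting the reading frames, but your short-read polishing largely deals with that.

I would think harder about asking one program both to locate proteins and to spell them out, with one option governing the two tasks. Telling software what a symbol means can also change where it is willing to begin reading, and the output can be wrong at its edges while looking sound throughout.

For you, that option is the genetic code. The natural pick is table 3, in which AUA means methionine. MFANNOT then allows genes to start at AUA, which has not been established as an initiator in yeast mitochondria and is common in AT-rich flanks. Your database would acquire false leaders. A true N-terminal peptide would then usually lack a tryptic boundary at its front, so your search could miss it even with an excellent spectrum.

To avoid these false AUA starts, use different tables for locating and translating. Run MFANNOT with `-g 4`, which has the same stop codons, and keep the coordinates. Extract and join the exons in Biopython, then translate them with table 3. Don't put MFANNOT's own proteins in the database, since they will have leucine for threonine at CUN and isoleucine for methionine at AUA, giving wrong peptide masses. Before searching, confirm that each core gene starts with AUG and compare its N-terminus with a curated homolog.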